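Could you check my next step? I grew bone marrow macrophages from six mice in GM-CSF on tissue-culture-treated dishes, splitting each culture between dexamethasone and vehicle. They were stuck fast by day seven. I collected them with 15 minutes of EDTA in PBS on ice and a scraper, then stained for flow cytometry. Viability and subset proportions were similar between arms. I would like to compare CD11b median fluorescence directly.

Go ahead with that comparison. Harvesting can lower CD11b staining when tightly attached macrophages are digested in warm Accutase, probably because the enzymes cleave surface protein. In that situation you would limit digestion to ten minutes at room temperature and scrape off the rest. Your cells were lifted with cold EDTA and never met a detachment enzyme, so that loss cannot explain your readings. Apply matching live, single-cell gates, calculate the dexamethasone-to-vehicle intensity ratio for each mouse, and report the geometric mean ratio with its confidence interval.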